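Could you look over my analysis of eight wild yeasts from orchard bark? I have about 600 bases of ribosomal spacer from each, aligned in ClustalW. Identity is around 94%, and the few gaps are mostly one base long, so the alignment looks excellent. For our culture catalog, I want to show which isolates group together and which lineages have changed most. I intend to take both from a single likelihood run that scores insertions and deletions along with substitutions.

That single run could group the wrong isolates on the strength of events that never happened. ClustalW can merge unrelated bases even at your identity, and a column-wise indel model must treat them as homologous. Identity and gap content barely register the damage. I would handle your two aims separately.

1. Take the groupings from a run with gaps as missing. Expect it to be right only slightly more often.
2. Run the indel model for relative branch lengths, where it may still reduce error by roughly a tenth. Flag any groupings on which the runs disagree.
3. Tally gap lengths first. Many three-base gaps, or a tail of long ones, can spoil the branch-length benefit because each column counts as a separate event.
4. Test the choice, since this guidance comes from small simulations with one model and one aligner. Simulate spacer-like families, remove their gaps, and realign with your settings. Compare both treatments on correct topologies, and then on branch score distance after scaling each tree to a mean branch length of one. Let the realigned results decide each aim.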